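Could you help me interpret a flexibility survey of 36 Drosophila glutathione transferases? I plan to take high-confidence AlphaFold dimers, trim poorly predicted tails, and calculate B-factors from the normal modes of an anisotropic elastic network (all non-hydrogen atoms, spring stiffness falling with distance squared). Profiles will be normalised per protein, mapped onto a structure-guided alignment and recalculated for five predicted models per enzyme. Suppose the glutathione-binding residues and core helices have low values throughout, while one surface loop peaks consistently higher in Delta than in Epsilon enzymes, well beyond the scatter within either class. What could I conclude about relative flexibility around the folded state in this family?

If this conclusion proved wrong despite five agreeing models per enzyme, I would look first at what those models share. An elastic network mostly converts packing into fluctuation, so if AlphaFold consistently placed the Delta loop too far from the protein, every repeat would give the same false peak. That would require a substantial packing error across one class, though. With confident dimers from a structurally well-characterised fold, I think it unlikely, provided the confidence extends to the loop. Springs that weaken smoothly with distance also make small coordinate errors less influential than they would be with a sharp cutoff.

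Next I wonder about trimming and normalisation. Removing a tail that covers the loop would loosen it artificially, and leaving a mobile tail in one class would depress that class's other normalised values. But poorly predicted tails are seldom firm restraints, and trimming them removes the main source of scaling distortion. A large scaling difference should also shift other peaks, whereas here one loop stands out against a consistently low core. If the Delta loop is simply longer or less tightly packed, I would count that as the structural explanation of the result.

I would therefore accept the straightforward reading. The family is predicted to share a relatively rigid helical core and glutathione-binding site, while this loop is more mobile, relative to the rest of its own protein, in Delta than in Epsilon enzymes. The difference is a class-associated feature of small fluctuations around the folded dimer, most likely arising from loop length or contacts, which I would inspect in the alignment. I would not extend it to absolute amplitudes, timescales or thermal stability, and I would treat any role in substrate specificity as a hypothesis to test.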